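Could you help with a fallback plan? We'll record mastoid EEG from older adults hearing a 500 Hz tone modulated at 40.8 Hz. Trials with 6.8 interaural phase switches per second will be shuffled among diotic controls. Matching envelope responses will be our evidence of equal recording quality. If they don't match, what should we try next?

Most people would blame drying electrodes, but shuffling spreads that drift over both conditions.

I'd look instead at your reliance on one peak. Whatever lands at the same position gets credited to the source you expected. On chromatography plates, a fungal metabolite can travel with the plant hormone auxin and be scored as auxin.

Your fellow traveller is the switching response's sixth harmonic, at exactly 40.8 Hz, so good recordings could fail your check. Although isolated phase changes can suppress the envelope response, expect regular switching to make it measure modestly larger. The harmonic may be why, though that hasn't been tested directly.

Look first for switching-only peaks at 34.0 and 47.6 Hz. If they are about the size of your mismatch, overlap is plausible, so judge those recordings by nonharmonic noise bins and artifact rejection rates. Then move the modulation to 81.6 Hz, where the harmonics have faded and the comparison is safer.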